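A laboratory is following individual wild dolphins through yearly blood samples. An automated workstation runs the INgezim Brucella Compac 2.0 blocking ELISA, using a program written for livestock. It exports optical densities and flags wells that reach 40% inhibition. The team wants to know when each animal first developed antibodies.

Color comes from bound kit antibody, so inhibition equals 100 × (1 − sample optical density / negative control optical density). Anything obstructing binding therefore counts as antibody. Concentrated dolphin serum probably adds background blocking, pushing some unexposed animals past 40% at 1:5 or 1:10. Dilution weakens both background and specific blocking, and around 1:40 infected animals start escaping detection.

It follows that you should titrate known-negative and culture-positive sera, choosing the most sensitive dilution without false positives. Program 1:20 provisionally, keeping the 40% cut-off. Evidence is limited, and early responses may be missed.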